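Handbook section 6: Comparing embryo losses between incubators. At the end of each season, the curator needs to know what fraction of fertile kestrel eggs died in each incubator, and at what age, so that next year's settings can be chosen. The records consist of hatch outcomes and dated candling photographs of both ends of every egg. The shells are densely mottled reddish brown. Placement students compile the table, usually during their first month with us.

These photographs are taken during brief checks, with lamplight passing through a heavily marked shell. Vessels and blood rings may never show in them. A student who requires vessels will record deaths too early and send the curator looking at the wrong stage of incubation. Date losses chiefly by the air-cell boundary, which stays crisp in life and blurs as the contents decompose.

1. Assemble age-matched references from eggs of known status. Use hatched eggs to find when the boundary becomes reliably sharp, because blurring before that age proves nothing.

2. Score each blunt-end photograph with incubator and outcome hidden. Enter ALIVE for a sharp, smooth border around the bright air space, NOT ALIVE for a blurred border or vague cavity, and UNREADABLE for a poor image. Never count missing vessels as death. The whole table depends on this step.

3. Settle doubts from the pointed end, where a distinct edge and uniformly dark shadow support life. Do not rely on size, because decomposed yolk also casts a large shadow.

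4. Search earlier photographs for a growing, distinctly edged shadow, which indicates fertility. Infertile eggs also lack a sharp boundary and would otherwise inflate mortality.

5. Before compiling results, pilot the scoring blind on known images outside the reference set. Calculate each student's fraction correct for living and dead embryos separately, and kappa between students. Compare cues by logistic regression against true status, allowing for scorer and repeated images. This matters because support comes from one ibis facility, and the boundary has not been validated alone.

6. For each incubator, divide deaths by fertile eggs. Report each death between the last ALIVE and the first lasting NOT ALIVE score. Treat that interval as approximate, since blurring takes time and scorers make mistakes.

7. Refer any egg still incubating to an experienced candler before disposal, to check for arrested growth, a shifting shadow, and fluid entering the air-cell area on gentle tilting.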